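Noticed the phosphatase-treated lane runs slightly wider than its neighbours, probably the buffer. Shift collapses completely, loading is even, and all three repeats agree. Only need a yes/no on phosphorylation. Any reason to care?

No, there's no reason to care. A shift that collapses completely with phosphatase, with even loading and three agreeing repeats, gives you your answer: yes, the protein is phosphorylated.

The buffer is very likely the cause, as you suspect. Differences in salt or detergent between neighbouring samples change how far a lane spreads sideways, but that wouldn't selectively remove a slower-migrating form.

You don't need to repeat it. If you happen to run it again for a figure, two small things are useful:

1. Put all samples in the same phosphatase buffer and final volume, and fill empty wells with sample buffer, which should even out the widths.
2. Include a phosphatase plus inhibitors lane if you haven't already, since it shows that the collapse depends on phosphatase activity and is the control a reviewer is likeliest to request.

Otherwise, use the blot you have and move on.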